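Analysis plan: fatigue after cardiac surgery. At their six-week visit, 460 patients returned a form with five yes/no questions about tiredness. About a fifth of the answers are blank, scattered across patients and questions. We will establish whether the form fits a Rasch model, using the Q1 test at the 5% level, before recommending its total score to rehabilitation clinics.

The usual preparation, filling each blank with the likeliest answer for that patient and question, can make Q1 reject a true model about half the time at this blank rate, even with completely random gaps. Rounding makes filled answers fixed functions of the others, and refitting does not absorb that distortion.

We will therefore fit only the observed answers, by marginal maximum likelihood. Any completed table will use random draws, with "yes" given probability 1/(1 + exp(δ − θ)), where θ is estimated fatigue and δ is item difficulty. Both routes keep false rejection much nearer 5%.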